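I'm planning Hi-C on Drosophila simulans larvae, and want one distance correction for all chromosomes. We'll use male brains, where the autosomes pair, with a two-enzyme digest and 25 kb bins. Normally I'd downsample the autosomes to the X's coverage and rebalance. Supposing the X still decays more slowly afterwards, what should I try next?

You're asking one curve to describe both doubled strands and a solitary one. Strands held side by side can restrict each other's movement, so their number may affect shape as well as signal strength. Downsampling only equalises the signal.

Your X is the solitary strand, and further normalising could erase real folding. In melanogaster simulations, removing the homolog flattens decay without any change of chromatin state, probably because the fibre becomes more flexible. I'd suspect that in simulans too, alongside higher X activity.

Test pairing next. Check that the X's offset over 50–375 kb exceeds the differences among autosomal arms, and add females to see whether it shrinks with two copies. Then simulate the X with homologs tethered, and again with them started apart and free to refold, keeping states identical. Phased female reads can't replace that second run. Examine each chromatin state separately, since lost pairing should affect inactive regions as well. If the offset holds across replicates, give the X its own distance correction.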